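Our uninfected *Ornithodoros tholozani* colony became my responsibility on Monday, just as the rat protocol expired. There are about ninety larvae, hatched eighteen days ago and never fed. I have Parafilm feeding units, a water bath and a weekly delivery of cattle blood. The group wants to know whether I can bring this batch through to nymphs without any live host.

My first thought was an hour on Parafilm, since natural meals are brief. But the larvae appear too small to attach to it, so I will save the film for nymphs and adults. The larvae need to lie in the blood itself overnight.

Mine are already within the working window of 14–32 days after hatching. I will check that the bovine blood is heparinized, no more than a week old and PCR-negative for *Borrelia*. Each 1.5 mL conical tube gets 100 µL and five larvae, then spends the night in the bath at 35°C.

In the morning I will draw off the blood, rinse three times with phosphate-buffered saline and dry the larvae on tissue. Every engorged one gets its own vented tube, kept dark at 25°C and 80% relative humidity. Any that stay flat can try again in a week.

I expect most to survive, but the ideal number of hours is not known. I will therefore run three tubes first, note the times and scale up when I see nymphs.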